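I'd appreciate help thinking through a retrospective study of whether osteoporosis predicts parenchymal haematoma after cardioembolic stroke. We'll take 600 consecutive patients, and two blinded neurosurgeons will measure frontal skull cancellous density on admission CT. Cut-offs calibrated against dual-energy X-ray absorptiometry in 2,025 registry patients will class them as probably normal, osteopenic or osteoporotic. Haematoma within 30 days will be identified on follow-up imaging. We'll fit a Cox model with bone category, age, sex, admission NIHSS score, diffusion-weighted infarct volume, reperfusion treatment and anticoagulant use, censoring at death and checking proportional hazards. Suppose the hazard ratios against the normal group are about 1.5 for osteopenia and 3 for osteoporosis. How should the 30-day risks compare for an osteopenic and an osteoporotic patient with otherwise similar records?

If I imagine this comparison turning out wrong, I first suspect that osteoporotic patients simply had worse strokes. But the model already includes NIHSS score and infarct volume, along with age, sex and the relevant treatments. Leftover severity would have to be strongly tied to both bone category and bleeding to explain a doubling, which seems unlikely. Matching on those same variables would add little.

What a proportional hazards check cannot show me is the effect of death on actual risk. Censoring at death gives cause-specific hazards, so much higher early mortality in osteoporotic patients would narrow the gap in cumulative incidence. Most haematomas occur within the first few days, however, and I am comparing patients of similar age and severity, so I expect only a modest effect.

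Both estimates share a reference group, so I divide 3 by 1.5 to get a hazard ratio of 2. I would expect the osteoporotic patient to have roughly twice the 30-day risk, slightly less as haematoma becomes common. For illustration, 5% in the osteopenic patient corresponds to about 9.8%, and 10% to 19%. I would take the confidence interval from that direct contrast and report it as a prognostic association with CT-estimated bone category.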